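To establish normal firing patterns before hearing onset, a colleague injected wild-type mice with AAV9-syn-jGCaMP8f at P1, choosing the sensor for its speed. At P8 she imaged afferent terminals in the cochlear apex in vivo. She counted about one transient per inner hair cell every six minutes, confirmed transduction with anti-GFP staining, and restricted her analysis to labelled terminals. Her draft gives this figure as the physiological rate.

This rate should be measured again in Snap25-GCaMP6s pups, or in NeuroD1-Cre pups carrying Cre-dependent GCaMP6f. With those lines, expect one or two pooled transients per hair cell each minute, around ten times her figure.

A week after injection, the tiny terminals probably contain too little sensor for small transients to stand out. Neither of her safeguards addresses that. Antibodies can reveal amounts of protein too low for live imaging, and a labelled terminal can still lose most of its events in noise. Even the highest available titre is unlikely to close the gap.

For the repeat, she should keep the cochlear duct sealed and record at least five minutes per field. She should count ΔF/F0 peaks above twice the trace's standard deviation and wider than 200 ms at half maximum, merging those within one second for each hair cell.

The expression explanation remains unproven, so plotting her existing rates against resting brightness is worthwhile. Meanwhile, the draft can claim only a lower bound.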